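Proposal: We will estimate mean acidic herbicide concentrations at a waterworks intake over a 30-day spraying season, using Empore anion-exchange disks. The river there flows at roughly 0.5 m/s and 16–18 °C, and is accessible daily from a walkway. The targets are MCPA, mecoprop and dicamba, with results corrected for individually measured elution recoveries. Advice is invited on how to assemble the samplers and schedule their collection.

Review: Incomplete elution is the standard objection to an ion-exchange method, and your recovery corrections address it. The open issue is that the monitoring period may exceed the working life of any one sampler. A device can report an average only for the time during which it stays whole and accumulates steadily, however long it is left out.

A single set of bare disks would serve for only a small part of your season. In such water they can start deteriorating physically after about a week, from an undetermined cause, until even processing them is difficult. Any that you salvaged would also have been approaching equilibrium, making steadily contaminated water look cleaner than it is.

Please specify a 0.2 µm polyethersulfone membrane over each disk, and restrict any bare ones to detection checks of one to four days. Calibrate the covered assembly for every target. Its half-time to equilibrium can be anywhere from six days to about two months, so let the fastest compound set the schedule. I would budget for five successive six-day deployments, lengthening them only if the calibration supports it.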